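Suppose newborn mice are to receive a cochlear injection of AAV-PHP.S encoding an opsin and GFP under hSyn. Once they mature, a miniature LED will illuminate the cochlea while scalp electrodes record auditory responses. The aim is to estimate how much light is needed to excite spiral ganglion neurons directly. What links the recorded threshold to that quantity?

The usual argument runs from a neuronal promoter and a fluorescent ganglion to a purely neuronal response. Its flaw is that no other cell has been examined.

Start instead from gerbils, where neonatal delivery of at least one AAV-PHP.S-hSyn vector labels most inner hair cells in the injected ear. Whether this mouse preparation does likewise needs testing.

Inner hair cells excite the nerve, so opsin in them would offer light a second possible route to the same electrodes. A threshold alone cannot identify the route. We therefore need the labelled fraction, f = L/N, where N counts all calretinin-stained inner hair cells and L counts those whose reporter signal exceeds the non-neural background mean by over two standard deviations.

Failed delivery also gives f = 0, so neurons must be labelled. Missing cells cannot be scored, so the row must be intact. Virus can cross between ears, so the blank must come from an untreated mouse.

Accordingly, score each turn in about three working-dose ears and one blank. Treat the threshold as neuronal if f is zero under those conditions, and add a hair cell control if the row is labelled.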